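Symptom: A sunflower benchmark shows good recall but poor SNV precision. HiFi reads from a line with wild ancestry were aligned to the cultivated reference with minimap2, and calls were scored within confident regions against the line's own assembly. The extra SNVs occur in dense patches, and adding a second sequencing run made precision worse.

Most people raise the mapping-quality cutoff or switch to Winnowmap2. However, reads from DNA the reference lacks can reach quality 60 on related repeats inside confident regions, outweighing even polyploidy as an error source. Winnowmap2 ties minimap2 in humans but tends to lower F1 in divergent plants. That evidence is thin, so compare them yourself.

To find the cause, simulate 10-fold and 30-fold reads from your assembly. Call variants before and after keeping only reads originating mostly in one-to-one regions. If precision returns and depth stops hurting, try a closer reference and score again.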